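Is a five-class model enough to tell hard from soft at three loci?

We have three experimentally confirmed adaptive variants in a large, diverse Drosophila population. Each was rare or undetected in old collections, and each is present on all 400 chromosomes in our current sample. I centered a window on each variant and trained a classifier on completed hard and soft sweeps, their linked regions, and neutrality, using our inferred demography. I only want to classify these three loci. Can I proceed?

Yes. The concern with that training set arises when a favored allele is still segregating. Partial hard sweeps then tend to be called linked, rarely soft, even when centered, and adding partial classes with linked counterparts recovers most of them. Your variants are on every sampled chromosome, so completed sweeps are the appropriate training examples.

Run your five-class model and read the hard and soft calls as usual. Reports on these classifiers' behavior differ among labs, so check a held-out confusion matrix under your demography and report the error rates alongside your calls.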